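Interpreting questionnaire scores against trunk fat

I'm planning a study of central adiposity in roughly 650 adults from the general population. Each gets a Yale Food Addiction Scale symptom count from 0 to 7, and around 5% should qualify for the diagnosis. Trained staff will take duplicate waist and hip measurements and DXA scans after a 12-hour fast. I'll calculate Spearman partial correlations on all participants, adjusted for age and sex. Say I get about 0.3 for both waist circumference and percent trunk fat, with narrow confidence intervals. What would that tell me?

The score starts as remembered eating behaviour and is reduced to seven yes-or-no criteria, leaving behind severity and the distress required for diagnosis. Many people will tie at low counts, but Spearman's method handles ties, and coarse scoring tends to weaken a correlation. Could the 5% with a diagnosis produce it all? Even if they occupied the very top ranks on both measures, with no relationship among the rest, they would give only roughly 0.15. A value of 0.3 therefore implies a gradient extending below the diagnostic threshold.

On the body side, the tape captures abdominal fat along with muscle and frame, while DXA separates fat from lean tissue but pools visceral and subcutaneous fat. Their errors are largely different, so agreement makes a measurement artefact unlikely. Neither number records how trunk fat compares with fat elsewhere, however. Both rise strongly with overall fatness, which adjustment for age and sex leaves in place, so fat gained evenly over the body could give both correlations.

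The final calculation also carries no information about timing. Eating symptoms may promote weight gain, but heavier people may also diet more and so report more failed attempts to cut down. Either route could plausibly contribute a good share of a correlation this size.

Your result would show a real, modest association: among people of the same age and sex, those with more symptoms tend to have larger waists and fatter trunks. The interval would be roughly 0.23 to 0.37, with about 9% of the remaining rank variance shared. It would not establish cause or a preference for central storage. To test the latter, adjust for total body fat or use the DXA trunk-to-leg fat ratio. I would expect the association to shrink considerably, with most of it reflecting general adiposity.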